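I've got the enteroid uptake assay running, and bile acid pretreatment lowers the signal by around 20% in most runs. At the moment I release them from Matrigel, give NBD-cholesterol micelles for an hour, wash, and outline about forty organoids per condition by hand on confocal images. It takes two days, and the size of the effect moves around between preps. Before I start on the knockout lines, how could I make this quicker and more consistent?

I would replace hand outlining with flow cytometry, which gives thousands of cells per condition in an afternoon.

1. Standardize the cultures. Fix the passage range, seeding density, Matrigel lot and days of differentiation, since enterocyte content probably drives much of your variation.

2. Remove Matrigel thoroughly with 30 minutes in cold recovery solution, then split one pool into triplicates. Residual gel traps probe.

3. Label as usual, wash cold, dissociate for 5 to 10 minutes in TrypLE and strain. Record median fluorescence from 10,000 live single cells, using a far-red viability dye to exclude bile acid damage.

4. Include no-probe and vehicle controls every time, and analyze the treated-to-vehicle ratio per prep. Run each knockout beside its parental line, starting with four to six preps for a 20% effect.

Compare flow with imaging on two preps before switching. If dissociation loses the signal, keep the confocal and automate outlining with Cellpose or Fiji on a separate counterstain channel, which also lets you reanalyze your old images if they have one.

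Check the probe before the knockouts, too. In Caco-2 cells, 22-NBD-cholesterol can largely bypass SR-BI, hiding its contribution however many replicates you run. This varies between labs and may differ in enteroids, so test it beside 21-methylpyrenyl-cholesterol (read in lysates at 330/400 nm) or radiolabeled cholesterol, with and without an inhibitor of your target, such as 10 µM BLT-1 for SR-BI. If only the other tracer responds, switch to it.

Bear in mind that Matrigel-grown enteroids face inward, so your micelles mostly reach the basolateral surface. If the knockouts concern apical absorption, such as NPC1L1, move to monolayers on inserts or apical-out enteroids first, and confirm that the effect holds there.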